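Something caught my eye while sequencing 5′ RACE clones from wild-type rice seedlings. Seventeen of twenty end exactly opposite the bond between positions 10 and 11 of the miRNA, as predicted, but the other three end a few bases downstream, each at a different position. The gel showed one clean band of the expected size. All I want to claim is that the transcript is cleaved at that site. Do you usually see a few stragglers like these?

Yes, a few stragglers are normal, and 17 of 20 at the predicted position is a convincing result. Ends a few bases downstream are what you'd expect if the 3′ cleavage fragment is trimmed slightly by a 5′ to 3′ exonuclease such as XRN4, or nicked during handling, before adapter ligation. They would run with the main band on an agarose gel. Since each falls at a different position, there's no sign of a second site, and you don't need more clones.

Show the usual miRNA and target alignment, marking 17/20 at the main site and 1/20 at each of the others. For the text, you could write, "5′ RACE mapped the predominant cleavage site opposite nucleotides 10 and 11 of the miRNA (17 of 20 clones), consistent with miRNA-guided cleavage." In the methods, state whether you ligated the adapter directly to untreated RNA, since that selects for the 5′ monophosphate left by slicing.

The clone counts locate the cut but don't measure what fraction of the transcript is cleaved, which your claim doesn't require. If a reviewer wants independent support, a peak at the same position in public rice degradome data would provide it without more bench work.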